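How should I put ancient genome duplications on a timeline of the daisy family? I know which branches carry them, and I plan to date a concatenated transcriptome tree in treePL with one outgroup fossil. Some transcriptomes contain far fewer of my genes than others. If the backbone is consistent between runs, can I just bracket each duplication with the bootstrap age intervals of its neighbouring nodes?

Best answer: Those brackets could be too tight, because bootstrapping holds your analysis choices fixed. There is a plant family where reanalysing the same reads, with treePL and one fossil, can move the crown some 15–20 million years while hardly altering the backbone. Find out whether daisies behave similarly. Re-date using samples with at least 15%, 50% and 80% of your genes. Next, fix the topology and settings and date alignments made with and without codon awareness. Then vary smoothing and calibration bounds on one tree. Draw each duplication's bracket across the full range those runs give.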